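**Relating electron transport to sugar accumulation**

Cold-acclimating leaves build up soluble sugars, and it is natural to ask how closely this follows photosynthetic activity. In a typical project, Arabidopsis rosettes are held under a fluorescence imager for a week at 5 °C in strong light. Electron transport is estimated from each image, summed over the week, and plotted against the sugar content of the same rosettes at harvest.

Build the sum from hourly readings. Denser sampling seems to promise a better integral, but saturating pulses repeated more often can markedly suppress photosynthesis in cold plants, despite supplying few photons. Both electron transport and sugar could then reflect the measuring schedule. Hold daytime dark intervals to about two minutes, as longer ones can be stressful too.

The threshold is poorly established. Before fitting the relationship, compare daily Fv/Fm and one final ΦPSII with companions otherwise pulsed only before dawn. If the hourly plants trail, repeat with wider spacing.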